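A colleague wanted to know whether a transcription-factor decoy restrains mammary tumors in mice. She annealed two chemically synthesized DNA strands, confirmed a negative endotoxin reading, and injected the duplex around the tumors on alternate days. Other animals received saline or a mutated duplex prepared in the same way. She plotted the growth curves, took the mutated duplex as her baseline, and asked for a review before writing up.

Her approach is sound. A negative endotoxin result would be less reassuring had she injected plasmid isolated from E. coli. Those preparations can retain other bacterial stimulants that hold tumors back, and they should go through Triton X-114 before any control activity is ascribed to the DNA. Her strands were built chemically, however, so that route of contamination does not exist and further cleanup is unnecessary. She should proceed with the decoy versus mutant comparison, using saline to show any nonspecific effect of the duplex.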